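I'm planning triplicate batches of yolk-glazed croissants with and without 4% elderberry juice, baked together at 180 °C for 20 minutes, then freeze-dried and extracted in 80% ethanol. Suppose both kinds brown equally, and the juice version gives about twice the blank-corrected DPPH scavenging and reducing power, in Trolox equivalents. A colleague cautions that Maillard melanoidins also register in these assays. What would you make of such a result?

I start from what these assays detect, which is electron or hydrogen donation by anything extractable. Melanoidins qualify, so the colleague's chemistry is sound. But if the juice contributed nothing, I would expect two equally browned products with the same dough, glaze and bake to give similar values, because the control already contains that Maillard background.

Could the juice's sugars generate extra Maillard products? Somewhat, but even if those products supplied the entire control signal, they would have to double to explain the result, and more than double otherwise. Colour is an imperfect measure of them, yet I find that implausible with equal browning and only a little extra sugar. I also consider elderberry pigment, which absorbs near the DPPH wavelength of 517 nm. That would tend to hide scavenging, and a sample blank accounts for it. Meanwhile, elderberry is rich in phenolics that extract well into 80% ethanol, and a good share should survive in the moist crumb, which stays near or below 100 °C.

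I would conclude that adding the juice roughly doubles the croissants' extractable antioxidant capacity in vitro, most likely through its phenolics and their breakdown products. Melanoidins contribute to both readings but are unlikely to explain the difference.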